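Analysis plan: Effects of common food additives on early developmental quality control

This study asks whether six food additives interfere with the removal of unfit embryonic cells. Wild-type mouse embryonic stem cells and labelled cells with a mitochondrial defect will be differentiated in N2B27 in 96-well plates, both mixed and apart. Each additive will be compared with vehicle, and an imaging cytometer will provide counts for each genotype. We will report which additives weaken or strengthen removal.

Counts in this assay arise from growth combined with a form of killing that needs a nutrient. Defective cells survive through ATF4 and the integrated stress response. Wild-type neighbours appear to increase their L-proline uptake, repressing that response. Crowded wells probably deplete proline and so suspend the killing. Seeding heavily for precise counts could therefore leave little competition to inhibit, while an additive that merely slows growth might seem to enhance it.

**Density selection.** Density will be settled before any additive is tested. Equal mixtures will be plated at 10,000, 20,000 and 40,000 total cells/cm², with monocultures matched by total density. We expect stronger removal at the sparse end, but the evidence is limited and laboratories differ, so anyone running this plan must confirm it locally. We will select the density maximising elimination while monocultures stay healthy. Weak elimination will first prompt lower seeding.

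**Medium.** All wells will receive the same volume, replaced daily, with about 0.2 mM proline. Excess will be avoided because a further 0.5 mM induces apoptosis independently of competition.

**Endpoint.** Fold expansion is the day-three or day-four count divided by the number seeded. For each treatment, elimination = 1 − (defective-cell expansion in coculture / defective-cell expansion in monoculture). An additive's effect is its elimination score minus the vehicle score. Total cell numbers will be reported beside it.

**Controls.** With vehicle, day-three ATF4 in defective cells should be high in monoculture and low in coculture. Omitting proline for 48 hours from day one should restore ATF4 and survival while differentiation continues, and half-normal proline should reinstate removal. Halofuginone at 20 nM will provide a second rescue control, as 10 nM may be insufficient.

**Interpretation.** Any hit that substantially changes total cell number will be retested across densities. Where fuller wells show protection, we will measure proline in spent medium and test replenishment before attributing it to depletion.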